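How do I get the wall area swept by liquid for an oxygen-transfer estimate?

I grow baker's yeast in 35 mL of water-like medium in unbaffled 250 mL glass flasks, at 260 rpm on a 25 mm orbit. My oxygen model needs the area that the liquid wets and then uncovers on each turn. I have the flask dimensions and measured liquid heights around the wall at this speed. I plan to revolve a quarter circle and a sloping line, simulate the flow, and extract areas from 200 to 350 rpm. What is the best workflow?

The usual quarter circle topped by a cone leaves a kink that real glass lacks, and this can spoil your areas. Although the wall is displaced by under a millimetre, the crest and tail can come out up to about 15 mm low, probably because the kink disturbs liquid crossing it. Your swept area lies between the contact line and crest height, so it depends on both.

1. Measure the maximum inner radius R, corner radius r and cone angle α from vertical. Extend the arc through 90° + α and start the cone at height r(1 + sin α) and radius R − r(1 − cos α). This matters far more than contact angle, surface tension or resolving the water film.

2. Run a volume-of-fluid solver with a rotating horizontal acceleration of (2πn)²d₀/2, where n is in revolutions per second and d₀ is orbit diameter. Use k-ω SST with 140 µm wall cells, since a laminar model can miss about half the power.

3. Plot the height where liquid fraction crosses 0.5 against angle from the centrifugal force, sampling about 0.05 to 1 mm from the wall. A nearly constant height indicates film, so move inward until the outline stabilises.

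4. Compare leading edge, crest and tail separately with your measurements. Expect the crest to match or fall up to 3 mm low. The tail is least certain, but a low tail with a shoulder at junction height points to geometry.

5. Check integrated viscous plus turbulent dissipation against P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2). Here d = 2R, V is fill volume and Re = ρnd²/η, with density ρ and viscosity η, all in SI units.

Then integrate the wall area between contact line and crest height at each speed. Your conditions are within the validated range for liquid position, but the oxygen estimate needs its own check. The kink's effect is poorly known across speeds, and running both shapes will show yours.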